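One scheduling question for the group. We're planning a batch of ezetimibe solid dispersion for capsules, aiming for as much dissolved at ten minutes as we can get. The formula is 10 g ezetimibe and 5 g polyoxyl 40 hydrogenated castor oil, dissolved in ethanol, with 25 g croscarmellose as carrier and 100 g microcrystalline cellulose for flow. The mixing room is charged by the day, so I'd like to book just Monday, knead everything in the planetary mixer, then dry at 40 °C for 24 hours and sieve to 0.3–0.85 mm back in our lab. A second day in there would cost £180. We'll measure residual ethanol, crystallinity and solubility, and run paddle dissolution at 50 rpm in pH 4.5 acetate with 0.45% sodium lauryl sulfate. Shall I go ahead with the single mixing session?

My first thought is whether anything after kneading needs the room. Drying and sieving happen in our lab, and if 24 hours leaves too much ethanol, the assay will tell us to dry longer. The surfactant could make things tacky, but at 5 g in 140 g that seems manageable. Neither justifies £180.

What a single session does fix is the order of addition, because the cellulose goes in while the drug is still dissolved. I am calling croscarmellose the carrier and cellulose the flow aid, yet cellulose makes up 100 g of the 125 g of powder that the solution will wet. Much of the ezetimibe could dry onto it, away from the rapidly swelling carrier, or become enclosed in kneaded granules. There is plenty of disintegrant, and ethanol generally gives weaker cellulose granules than water, so I would not predict failure. Still, even a short delay matters at ten minutes.

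Would our tests reveal that loss? The batch could be dry, largely amorphous and respectably soluble, and one dissolution curve would not show whether adding the cellulose after drying would have been faster. I would need the same composition made both ways.

Adding it afterwards sounds like a second booking, but 140 g can be tumbled in a closed jar, and we already plan to handle the dry powder in our lab. The concentrated dispersion may be stickier to sieve, which seems an acceptable price for putting the drug on its intended carrier. I am fairly confident this is the safer order, though unsure how much it gains, and results on drying drugs with cellulose differ between laboratories.

I would book Monday only, knead without the cellulose, and blend it in at our bench after drying and sieving. On Monday I would also hand knead a tenth of the wet mass with 10 g of the cellulose, then dry and sieve it alike and compare ten-minute release at equal dose.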